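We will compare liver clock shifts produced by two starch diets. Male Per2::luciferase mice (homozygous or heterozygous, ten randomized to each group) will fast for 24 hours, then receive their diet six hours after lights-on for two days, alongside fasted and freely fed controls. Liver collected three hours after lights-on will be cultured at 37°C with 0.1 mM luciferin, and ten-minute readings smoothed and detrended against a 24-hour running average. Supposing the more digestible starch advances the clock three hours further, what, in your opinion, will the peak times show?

Apart from the starch, your groups could differ in their mix of reporter genotypes. Homozygotes should be brighter, but scaling a trace does not move its peak. Because the reporter is a PER2 fusion protein, two copies could also alter period or phase modestly. That error cancels only to the extent that genotypes are balanced, but its size is limited. Even a generous one-hour genotype effect, with seven homozygotes in one group and three in the other, would shift the comparison by just 0.4 hours. Randomizing within genotype would remove that too.

Collection at the same clock time also means that the livers enter culture at different internal phases, so any shift caused by dissection and fresh medium need not be identical. To hide three hours, though, preparation would have to pull both groups almost to one phase. Liver explants ordinarily retain feeding-induced phase differences, so modest stretching or compression is more plausible.

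Detrending can distort peaks within the first 12 hours, where a centred 24-hour average is incomplete. Comparing the same full cycle beyond that edge makes the processing effectively equal for both diets, and ten-minute sampling is ample.

I expect the more digestible starch group to peak about three hours earlier than the other starch group, timed against the previous light cycle. Both will probably peak ahead of the freely fed controls, with the fasted controls showing how much shift food withdrawal alone produces. Mixing genotypes may add a little scatter but should not change that result.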